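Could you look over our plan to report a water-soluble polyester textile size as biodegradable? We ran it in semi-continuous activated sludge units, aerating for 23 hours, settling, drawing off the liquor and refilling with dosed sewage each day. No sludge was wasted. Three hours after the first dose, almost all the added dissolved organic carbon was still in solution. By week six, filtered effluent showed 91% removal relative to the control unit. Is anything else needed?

Your units retain their sludge while you analyse only filtered liquor, so carbon stuck to the solids scores exactly like carbon respired. The three-hour sample excludes only rapid sorption of intact polyester. Fragments released later may stick to sludge or glass, and true biodegradation could be far below 91%.

Measure oxygen uptake and dissolved organic carbon (DOC) in the same bottles:

1. Aerate fresh sludge overnight and wash it. Use 100–500 mg/L solids, at 2.5–4 mg solids per mg test carbon.
2. Set up replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps. Include blanks, reference controls and toxicity controls.
3. Allow headspace oxygen for the polymer's full demand plus roughly 1–1.3 mg O₂ per mg solids, confirming this with the blanks.
4. Incubate in darkness at a constant 22–25 °C for 28 days, measuring initial and final DOC.
5. Calculate grams of oxygen consumed as 32ΔPV/(8.314T), using pressure drop in pascals, headspace in cubic metres and temperature in kelvin.
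6. Calculate percentage biodegradation as 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose. Use measured chemical oxygen demand if the formula is uncertain.

The reference must reach 60% within 14 days, blanks must consume at most 150 mg O₂/L, replicate relative standard deviation must be at most 20%, and final pH must be 6.0–8.5. Reduce loading if blanks run high.

Expect oxygen to trail DOC by roughly 10–20 points, because some carbon becomes biomass. A much wider gap with oxygen below 60% suggests removal without mineralization. Base your conclusion on oxygen, then test suspect monomers and analyse residues.

This procedure is not standardized and cannot prove that every constituent degrades. Evidence for large overestimates is limited, so let your own bottles decide. Meanwhile, report 91% removal, stating that biodegradation was not distinguished from sorption and may be substantially lower.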